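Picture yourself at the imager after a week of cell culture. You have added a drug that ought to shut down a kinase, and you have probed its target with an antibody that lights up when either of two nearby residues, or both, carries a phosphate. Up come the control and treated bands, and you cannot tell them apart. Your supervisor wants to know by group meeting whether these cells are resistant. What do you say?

Say you don't know yet. Take one phosphate off a molecule that had two, and your antibody still sees it. Doubles can fall, singles can rise, and the band never moves. So weigh them. Mix heavy-labelled treated cells with light controls, digest with both sites kept on one peptide, and fish that peptide out using the same antibody. A mass spectrometer shows singles and doubles 80 daltons apart. Take heavy over light for each, correct for total protein, and you have two answers where the blot gave you only their blend.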